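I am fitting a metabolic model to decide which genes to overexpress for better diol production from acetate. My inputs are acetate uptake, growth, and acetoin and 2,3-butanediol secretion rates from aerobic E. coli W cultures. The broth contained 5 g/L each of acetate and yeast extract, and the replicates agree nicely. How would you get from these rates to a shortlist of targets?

Your rates arise from cells consuming two feeds at once. Extract supplies amino acids and other nutrients that can become pyruvate and then diols. Acetate may disappear alongside them while adding almost no product, so the model could assign it a flux that scarcely exists. Subtracting a no-acetate culture is sound, but may leave you fitting noise.

Collect new rates before picking genes. Grow washed cells from OD600 0.5 at 30°C in strongly buffered mineral medium with trace metals and 5 g/L acetate. Give 0.88 g/L aspartate at inoculation only, together with thiamine, nicotinic acid, pantothenate, pyridoxine, riboflavin, biotin and folate. Ideally, start from a strain with ldhA and adhE deleted, even if your aerobic model predicts no benefit.

Run partners without acetate, and follow aspartate, acetate and both products over time. Constrain the yield to the extra diol in the acetate cultures divided by the acetate they used. Fit the interval after aspartate is exhausted, provided production continues, and shortlist targets from that fit.

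Why aspartate helps is unknown, and subtraction does not trace carbon. Check with carbon-13 acetate before committing to constructs.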